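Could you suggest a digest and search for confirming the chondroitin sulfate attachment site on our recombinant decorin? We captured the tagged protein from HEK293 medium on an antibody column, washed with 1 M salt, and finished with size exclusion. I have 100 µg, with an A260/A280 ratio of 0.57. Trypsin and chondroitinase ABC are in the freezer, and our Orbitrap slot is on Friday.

Most people would digest with chondroitinase ABC and trypsin, then search for a hexasaccharide on serine, and that is the right plan here.

It can fail when glycosaminoglycans are collected from medium by anion exchange. Nucleic acids collect with them and inhibit the lyase, so octasaccharides may dominate unless a nuclease is used first. Your decorin was affinity purified, and its absorbance ratio is that of clean protein. Appreciable DNA or RNA would raise that ratio, so you have no reason to add a nuclease step.

Exchange the protein into the supplier's recommended buffer and digest with chondroitinase ABC at 37 °C. Run a little on a gel beside untreated material, looking for the smear to collapse into sharper core protein bands. Reduce, alkylate, trypsinize and desalt the remainder.

Set 993.2809 Da as a variable modification on serine, with sulfated forms at 1073.2377 and 1153.1945 Da, and allow 291.0954 Da for sialic acid. Accept the site when the spectra show both glycan fragments and peptide fragments that locate the modified serine.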